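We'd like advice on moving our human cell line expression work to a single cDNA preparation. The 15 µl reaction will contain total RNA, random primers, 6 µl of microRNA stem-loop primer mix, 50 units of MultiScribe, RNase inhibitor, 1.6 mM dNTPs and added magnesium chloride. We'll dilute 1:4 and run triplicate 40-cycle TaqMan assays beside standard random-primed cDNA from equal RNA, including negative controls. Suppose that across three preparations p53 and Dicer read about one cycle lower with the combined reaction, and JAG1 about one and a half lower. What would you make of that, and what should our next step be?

One cycle corresponds to about twice as much template, and one and a half to nearly three times. Could the stem-loop primers instead be changing PCR efficiency? After the 1:4 dilution and roughly another tenfold into the PCR, little primer or magnesium carries over, and those primers aren't designed to match your messenger RNA amplicons. Good TaqMan assays also already run near doubling, so interference would tend to delay the signal, whereas yours comes earlier.

With clean negative controls, the sensible reading is a higher cDNA yield. Several ingredients may differ between the recipes, so the credit belongs to the combined reaction as a whole. JAG1's slightly larger gain is unsurprising, since reverse transcription yield varies among transcripts, and it cancels when samples are prepared alike.

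The combined reaction therefore works well for these three messages, giving roughly two to three times more amplifiable cDNA. Next, compare your microRNAs and reference genes with their usual preparations, and if they hold up, switch over, using the combined method for every sample within a comparison.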